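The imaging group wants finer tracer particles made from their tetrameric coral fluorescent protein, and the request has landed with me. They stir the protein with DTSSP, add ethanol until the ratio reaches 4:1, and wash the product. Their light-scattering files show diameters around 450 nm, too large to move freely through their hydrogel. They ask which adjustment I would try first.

I would move the DTSSP to the end. Although an early fixative sounds as if it should halt growth, increasing it during ethanol addition can build bigger particles, perhaps by tying neighboring clusters together. So I will desolvate without it, spin down the particles and sonicate them into amine-free buffer. There they get 5 mM DTSSP for one hour at 4 °C, followed by a Tris quench. I cannot assume this carries over to a coral protein, so I will compare both diameter and yield with their original preparation.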